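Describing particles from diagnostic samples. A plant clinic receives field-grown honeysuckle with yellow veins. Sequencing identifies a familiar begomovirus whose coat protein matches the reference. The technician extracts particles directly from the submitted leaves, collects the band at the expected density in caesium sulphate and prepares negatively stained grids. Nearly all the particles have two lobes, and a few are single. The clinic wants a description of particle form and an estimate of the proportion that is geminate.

An ordinary count of twinned and single particles is suitable for this sample. The reason lies in where the particles were assembled.

Pair counts become misleading when coat protein is expressed separately alongside full-length replicating DNA. Such systems produce doubles, which consist of two distinct isometric shells, probably held together by DNA. Even a mutant unable to form the geminate interface can make them in abundance, and they band like wild type. In that work, a pair qualifies as geminate only if a straight junction crosses its entire width.

The honeysuckle particles come from a natural infection, and their coat protein is unaltered. Natural infections yield almost entirely geminates, so there is no reason to suspect a large hidden population of doubles. The technician can take the twinned appearance at face value and proceed as follows.

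1. Select well-stained fields from several grid squares without regard to the particle forms they contain. Avoid crowded areas where outlines overlap.

2. Photograph the fields at a calibrated magnification, and confirm that the twinned particles have the expected dimensions, roughly 20 nm wide and 30 to 40 nm long.

3. Count twinned particles (T) and singles (S), treating each twin as one particle. Note damaged or obscured objects separately.

4. Calculate the geminate proportion as T/(T + S), and state how many particles were counted.

5. Report this proportion with a representative micrograph, the source of the tissue and the sequence identification.

The figure describes the collected fraction, since extraction and the choice of gradient band can affect what reaches the grid. A few singles do not alter the interpretation, and neither class averaging nor cryo-EM is needed for this purpose. The clinic can report that the leaves contain predominantly geminate particles, consistent with the begomovirus identified by sequencing.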